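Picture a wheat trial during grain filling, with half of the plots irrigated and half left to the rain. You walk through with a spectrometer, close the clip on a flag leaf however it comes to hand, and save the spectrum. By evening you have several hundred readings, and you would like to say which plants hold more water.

Your instinct is to calculate (R860 − R1600)/(R860 + R1600), where R is reflectance, and average by plot. But turn a leaf over and that number changes. The faces look alike to us, yet the lower one reflects more near-infrared light and less around 1600 nm. Both shifts make it look wetter.

Is it wetter? Look at the strong water bands, near 1400 and 1900 nm. There the upper face is darker, which suggests the opposite. Water absorbs only moderately at 1600 nm, so that contrast probably comes from structure or dry matter. A leaf has one bulk water content, and any consistent disagreement between its faces is bias.

So scan both faces of the same leaves, and label them. Test every index for face, treatment and their interaction, keeping the pairs linked. Where face matters, stick to one. Alternatively, fit the PROSPECT leaf model and use its equivalent water thickness, which appears insensitive to face. The evidence is narrow and comes from durum, so weigh some leaves fresh and dry to check.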